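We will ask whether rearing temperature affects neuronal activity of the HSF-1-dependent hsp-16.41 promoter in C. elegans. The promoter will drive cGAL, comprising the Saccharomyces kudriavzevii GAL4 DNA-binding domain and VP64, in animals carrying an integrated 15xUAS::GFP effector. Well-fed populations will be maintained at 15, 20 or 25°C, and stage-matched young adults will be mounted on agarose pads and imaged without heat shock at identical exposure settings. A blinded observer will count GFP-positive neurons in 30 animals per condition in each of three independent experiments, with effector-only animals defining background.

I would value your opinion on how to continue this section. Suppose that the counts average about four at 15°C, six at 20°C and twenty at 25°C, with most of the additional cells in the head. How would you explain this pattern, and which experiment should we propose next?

The natural reading is that rearing at 25°C raises hsp-16.41 promoter activity enough to bring many more neurons above the detection threshold. The small change from 15 to 20°C, followed by a roughly threefold rise, fits mild chronic activation of HSF-1 near the top of the worm's comfortable range. Most neuronal cell bodies lie in the head, so the location of the extra cells does not itself imply a special circuit.

That reading would be undermined if the reporter system simply worked better in the warm, as conventional GAL4 from S. cerevisiae does. However, cGAL uses the DNA-binding domain of the cold-tolerant S. kudriavzevii precisely so that it works well from 15 to 25°C. Any remaining temperature dependence is unlikely to produce a fivefold rise in cell counts, especially one concentrated between 20 and 25°C, when a cold-limited driver should gain substantially on leaving 15°C.

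The next experiment should test whether HSF-1 mediates the increase. Repeat the temperature series with the promoter's heat shock elements mutated, and with the intact reporter after neuron-specific, auxin-induced depletion of HSF-1. Both should remove most of the additional GFP-positive cells at 25°C. Crossing in NeuroPAL would also identify which neurons respond.

The straightforward interpretation holds, and you can write that warm rearing increases neuronal hsp-16.41 promoter activity without acute heat shock, most probably through HSF-1.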